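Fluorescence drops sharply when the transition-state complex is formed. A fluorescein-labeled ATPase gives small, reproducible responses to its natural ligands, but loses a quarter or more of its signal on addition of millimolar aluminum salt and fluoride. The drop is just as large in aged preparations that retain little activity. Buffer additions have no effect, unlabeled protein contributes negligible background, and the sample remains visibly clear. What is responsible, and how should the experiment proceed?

The likeliest cause is nonspecific quenching of the label by millimolar aluminum fluoride. An undiminished response in largely inactive enzyme argues against a transition-state signal, and your controls miss this because neither contains both dye and complex. Direct reaction with the dye is suspected but unproven. Acid from the aluminum stock can also dim fluorescein (its pKa is about 6.4).

1. Measure the cuvette pH after the additions, and repeat them with free fluorescein and denatured labeled enzyme, adding aluminum and fluoride both separately and together. A drop in either shows interference, and recovery on restoring pH points to acidification.
2. Leave aluminum fluoride out of the fluorescence comparison, and follow complex formation through inhibition of unlabeled ATPase. Do not subtract the quenching, since free and bound dye may respond differently.
3. If you need fluorescence, try 20 to 100 µM aluminum with 1 to 5 mM fluoride and about 2 mM magnesium, in 50 to 100 mM MOPS or HEPES. Adjust the final mixture's pH, since neutralizing the aluminum stock precipitates it.

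Trust the remaining signal only if it saturates and shrinks in inactive enzyme, and both dye controls stay flat at a fully inhibiting concentration.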